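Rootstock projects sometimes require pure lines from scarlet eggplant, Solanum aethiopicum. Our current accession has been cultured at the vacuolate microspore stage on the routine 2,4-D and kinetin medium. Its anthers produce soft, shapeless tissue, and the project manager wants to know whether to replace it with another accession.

1. Keep the accession for now, because callus may reflect the induction medium.
2. Prepare half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Some common eggplants that otherwise only callus form embryos on this within a month.
3. Plate three sets of 15 staged anthers on each medium, since transfer to this species is unproven.
4. Give both eight dark days at 35 °C, then light at 25 °C, so that only the medium differs.
5. Decide on embryo counts, recording callus separately, as vigorous growth does not promise plants.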